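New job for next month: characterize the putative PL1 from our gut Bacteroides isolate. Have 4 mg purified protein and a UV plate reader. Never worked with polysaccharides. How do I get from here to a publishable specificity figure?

Aim for a plot of initial rates across a well-defined substrate panel, backed by kinetics. Your 4 mg is ample, so freeze it in small aliquots.

Buy polygalacturonate, citrus pectins at roughly 30, 60 and 85 to 90% esterification, sugar beet pectin and rhamnogalacturonan I, with alginate as a negative control. Keep to one lot each and have its esterification, galacturonic acid content and size-exclusion profile measured, since labels can be wrong and shorter chains may react faster, mimicking a methylation preference. Compare similarly sized pectins, or separate the effects by regression across about fifteen.

Make 5 mg/mL stocks by sprinkling powder into vigorously stirred water, neutralizing the polygalacturonate to dissolve it. Freeze aliquots and add buffer only on use, because alkali de-esterifies and cleaves pectin.

Start with 200 µL in UV-transparent plates, containing 0.5 mg/mL substrate, 50 mM Tris at pH 8, 0.5 mM calcium chloride and 1 to 1,000 nM enzyme. Follow 235 nm at 37 °C against enzyme-free blanks, lowering calcium if anything clouds or gels. Find a linear enzyme range, optimize pH, and test EDTA followed by calcium rescue.

Then run the panel in three independent experiments. Convert slopes using your measured path length and 4,600 per molar per centimetre, the usual coefficient for pectate products, and plot specific activities against esterification with individual points, stating sizes and substrate concentration.

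Methylation can shift Km more than Vmax, so a preference may vanish or reverse with concentration. Run 0.01 to 2 mg/mL on size-matched substrates of zero, medium and high esterification. Report Km in mg/mL and kcat/Km, or just kcat/Km if saturation is unreachable. Add a product time course by TLC to distinguish endo from exo action, or use HPAEC-PAD for better resolution if available.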